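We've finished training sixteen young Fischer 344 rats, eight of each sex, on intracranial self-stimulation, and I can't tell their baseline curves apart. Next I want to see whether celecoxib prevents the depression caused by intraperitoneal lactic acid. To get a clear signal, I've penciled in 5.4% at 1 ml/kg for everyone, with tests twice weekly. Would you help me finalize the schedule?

Please don't give the females 5.4%. A single injection can virtually eliminate their responding, and they may not recover within two weeks. Despite matching baselines, expect about 1.8% in females to do what 5.4% does in males. This rests on few animals and isn't seen consistently across labs, so verify it first.

1. Try ascending concentrations in a few rats per sex.
2. Subtract post-injection maximal rate from pre-injection maximal rate, and pick concentrations yielding comparable, partial drops.
3. Schedule retests only once each rat's original baseline returns.
4. Evaluate celecoxib within each sex, stating the acid strength used.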